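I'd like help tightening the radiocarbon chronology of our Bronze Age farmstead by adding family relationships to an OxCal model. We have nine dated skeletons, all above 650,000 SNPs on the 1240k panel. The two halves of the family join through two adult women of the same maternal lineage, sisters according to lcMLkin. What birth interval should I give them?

Hold off on the interval, because lcMLkin can label mother and daughter as sisters even at your coverage, which would remove a generation from your chronology. First run GLIMPSE on each woman, then ancIBD. Near-total sharing in very long segments indicates mother and daughter, and about three quarters indicates sisters. Also plot windowed pseudo-haploid mismatch along the chromosomes, relative to unrelated pairs. Expect a constant 0.75 for mother and daughter, or long tracts at 0.5, 0.75 and 1 for sisters. Choose the interval for whichever relationship both support. Otherwise, model each alternative.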